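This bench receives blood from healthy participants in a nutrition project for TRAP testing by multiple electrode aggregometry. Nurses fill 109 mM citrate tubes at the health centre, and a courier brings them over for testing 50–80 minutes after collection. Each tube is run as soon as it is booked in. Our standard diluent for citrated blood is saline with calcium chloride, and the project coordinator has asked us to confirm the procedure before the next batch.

1. Check the collection time, because it determines the diluent. Calcium can depress TRAP responses in citrated blood tested about five minutes after the draw, when plain saline appears to do better. These tubes are at least 50 minutes old, even when run straight after booking in, so that concern does not apply.
2. Use the standard 154 mM NaCl with 3 mM CaCl₂. Between 30 and 120 minutes, replacing some of the calcium bound by citrate gives the stronger response.
3. Mix 300 µL of warm diluent with 300 µL of blood and incubate for three minutes at 37 °C, so that every sample starts at the same dilution and temperature.
4. Add 20 µL of 1 mM TRAP-6, giving 32 µM, and record the area under the curve for six minutes. A fixed dose and duration keep participants comparable.
5. Enter the delay with each result, so that any unusually late delivery can be identified.
6. Report against the bench's existing validated range, because the tube, diluent and testing window are unchanged.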